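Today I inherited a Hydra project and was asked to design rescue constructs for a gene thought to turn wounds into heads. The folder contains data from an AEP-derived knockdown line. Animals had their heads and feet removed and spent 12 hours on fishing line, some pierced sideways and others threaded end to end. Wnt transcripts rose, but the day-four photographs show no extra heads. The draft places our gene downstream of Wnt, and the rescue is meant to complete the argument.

A rescue can only restore something the parental animals do, and I see no parental data. AEP itself raises Wnt expression after impalement without forming ectopic heads. Basel and 105 raise it and do form them. Our entire phenotype could therefore be the background, which would leave the draft's pathway order unsupported.

The threaded animals have another problem. Nobody removed the regenerating oral end, which probably reestablishes inhibition before the aboral wound can make a head. I would expect few or none from Basel under those conditions too.

Before ordering constructs, I will do the following.

1. I will set up the knockdown, its parental stock and Basel together, taking off heads and feet immediately before impalement.
2. I will pierce one set transversely at mid-column and leave the line for 12 hours, with Basel serving as the positive control.
3. I will thread another set lengthwise for 12 hours, then cut off each oral half and keep the remainder.
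4. I will add intact impaled animals as negatives, plus animals whose line is withdrawn at once to separate duration from puncture.
5. I will let extra Basel recover in 5 µM iCRT14 or 0.05% DMSO, expecting fewer tentacles with the drug if TCF is required.
6. I will count every animal's ectopic tentacles four days after injury and size later experiments from those frequencies.

If Basel fails, I must troubleshoot the assay. If Basel responds and the parent does not, these data cannot tell me whether the gene is needed, and I should perturb it in Basel or 105. Only a responding parent with a deficient knockdown justifies the rescue.

I do need this pilot. Support for the strain difference is narrow, its extension to lengthwise wounds is untested, and stronger inhibition in AEP is only a hypothesis.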